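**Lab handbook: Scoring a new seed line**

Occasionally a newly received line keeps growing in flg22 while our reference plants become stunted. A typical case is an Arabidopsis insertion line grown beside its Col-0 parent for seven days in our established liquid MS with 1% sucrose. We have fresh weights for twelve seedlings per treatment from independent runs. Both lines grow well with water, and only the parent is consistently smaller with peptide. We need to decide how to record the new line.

1. **Check which species is being scored.** Sucrose at 1% can conceal flg22 growth inhibition in poppy, and it needs testing whenever the assay moves to an untested species. Here both lines are Arabidopsis, and the parent responds in this very medium, so that concern does not apply.

2. **Keep the established medium and use the existing weights.** The parent shows that the peptide is active and that the conditions reveal inhibition in this genetic background. No sucrose-free repeat is needed.

3. **Calculate inhibition for each line in each run.** Use 100 × (1 − mean flg22 weight / mean water weight). Dividing by the line's own control allows for differences in ordinary growth.

4. **Compare the responses directly.** Test the genotype-by-treatment interaction on log weights, with run as a block, because significance in only one line does not itself establish a difference.

5. **Record reduced flg22 growth inhibition if that test supports it.** This wording matches what was measured, since weights alone cannot identify which step of the response is affected.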